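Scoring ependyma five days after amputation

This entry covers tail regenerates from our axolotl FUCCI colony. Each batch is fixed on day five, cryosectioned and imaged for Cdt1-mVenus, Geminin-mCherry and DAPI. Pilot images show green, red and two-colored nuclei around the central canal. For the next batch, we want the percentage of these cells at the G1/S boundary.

1. Count condensed mitoses separately. Other two-colored nuclei remain ambiguous, because the probes overlap at G1/S and again during G2/M and mitosis.
2. Use animals given EdU right up to fixation for longer than G2 plus M, about 9 hours, so that G2/M cells were labeled while still replicating.
3. Call labeled two-colored nuclei G2/M. Report unlabeled ones, which have not started replication, as G1/S, dividing by all ependymal nuclei.
4. Validate locally, since labs' findings vary. Lengthen labeling if mitoses lack EdU, and shorten it if many green-only nuclei contain it.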